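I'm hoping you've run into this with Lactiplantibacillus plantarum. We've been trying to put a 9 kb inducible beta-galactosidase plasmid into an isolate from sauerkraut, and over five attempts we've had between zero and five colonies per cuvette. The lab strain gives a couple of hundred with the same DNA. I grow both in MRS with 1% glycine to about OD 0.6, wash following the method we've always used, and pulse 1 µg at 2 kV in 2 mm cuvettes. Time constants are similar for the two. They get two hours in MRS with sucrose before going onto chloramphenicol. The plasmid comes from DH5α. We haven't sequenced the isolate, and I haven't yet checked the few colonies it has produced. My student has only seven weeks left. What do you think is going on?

My best bet is restriction in the isolate, since the DNA works in your lab strain and the pulses are similar. In order, I'd consider:

1. It cuts DH5α-methylated DNA or unprotected sites. Try plasmid from a dam/dcm-negative E. coli, which can help greatly in L. plantarum, and plasmid from your lab strain.
2. Its wall needs different treatment. Compare 1, 2 and 3% glycine, harvest at OD 0.4 to 0.6, and try 1.5, 2.0 and 2.5 kV. Plate without antibiotic too, and ease off if survival is far below the lab strain's.
3. A resident plasmid is incompatible, or the replicon suits it poorly. Try a small empty vector with a different origin.

First, though, restreak your existing colonies on chloramphenicol and test them by PCR, with the untransformed isolate as a control. If your student just needs the strain, one good clone is enough, so confirm the plasmid is intact, check induction against the parent (which may have its own beta-galactosidase), and freeze it.

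Plasmid from that clone also gives the best diagnosis. If it transforms the isolate much better than DH5α DNA does, restriction is the likely barrier.

Order the methylation-deficient strain now. Meanwhile, pool five to ten pulses and plate everything. If you have no verified clone by week three, move the project to the lab strain.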